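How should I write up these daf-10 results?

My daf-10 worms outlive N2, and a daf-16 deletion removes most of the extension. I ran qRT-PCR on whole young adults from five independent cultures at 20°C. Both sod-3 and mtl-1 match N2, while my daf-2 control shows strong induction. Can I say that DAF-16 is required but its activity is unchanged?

Not yet. Those reporters are expected to stay flat in young daf-10 adults, whose DAF-16-like signature mainly involves repressed targets falling about two- to fivefold.

Run dod-24, dod-17, C32H11.4 and T24B8.5, plus sodh-1 as an induced candidate. Average −ΔΔCt separately for each direction. A coherent fall is consistent with activation.

These genes have other regulators, including DAF-12, so repeat in daf-16 and daf-12 null backgrounds, comparing doubles with single nulls. Claim DAF-16 dependence only if the fall shrinks without daf-16, with a significant two-way ANOVA interaction on ΔCt.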